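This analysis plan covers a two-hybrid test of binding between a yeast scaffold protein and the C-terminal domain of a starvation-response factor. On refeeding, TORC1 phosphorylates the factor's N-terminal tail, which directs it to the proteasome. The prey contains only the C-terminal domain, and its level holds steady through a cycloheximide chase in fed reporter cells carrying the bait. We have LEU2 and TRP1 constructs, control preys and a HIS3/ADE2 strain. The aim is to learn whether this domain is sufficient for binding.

The deciding step will be to compare the test pair with the negative control on the same standard selective plate. Nutrient agar can hide an interaction when it provokes rapid proteasomal loss of a partner, and a full-length prey might have needed plates with MG-132 and SDS for that reason. Our construct lacks the tail that signals destruction and is stable in growing cells. We will therefore use media without inhibitors and interpret growth in the normal way.

1. **Strains.** The scaffold bait will be combined with the domain, a known binding partner and an unrelated prey. The domain will also be combined with empty bait vector. We will use three independent transformants of each.
2. **Media.** Synthetic dextrose lacking leucine and tryptophan will measure general growth. Two further media, one also lacking histidine and the other also lacking adenine, will measure each reporter individually so that weak activation is not missed.
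3. **Plating.** Washed cells will be set to an OD600 of 1, diluted in tenfold steps and spotted on all three media. Plates will be imaged after three days at 30°C.
4. **Acceptance.** A run will count only if the strains grow comparably on the general growth medium and the known partner clearly exceeds the negative controls under selection. Other runs will be repeated.
5. **Scoring.** We will record the most dilute spot that grows in each series. An interaction will be called when the domain consistently outgrows both negative controls on a selective medium. Results for the two reporters will be stated separately.
6. **Interpretation.** A positive will indicate that the domain is sufficient for association in this assay, and will be followed by a binding test with purified proteins. A negative will be reported as no detectable interaction for this fragment in this fusion orientation. It will not be attributed to turnover or extended to the full-length factor.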